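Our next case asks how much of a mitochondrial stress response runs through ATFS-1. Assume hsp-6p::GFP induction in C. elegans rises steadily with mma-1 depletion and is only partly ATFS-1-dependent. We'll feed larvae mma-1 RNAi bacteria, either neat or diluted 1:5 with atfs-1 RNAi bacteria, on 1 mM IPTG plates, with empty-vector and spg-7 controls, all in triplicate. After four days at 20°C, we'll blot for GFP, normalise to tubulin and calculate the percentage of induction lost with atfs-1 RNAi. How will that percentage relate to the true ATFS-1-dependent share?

Feeding RNAi depends on dose: the less double-stranded RNA the larvae eat, the weaker the knockdown tends to be, and two RNAs also compete for the same uptake and silencing machinery. Our mixed plates supply only about a fifth as much mma-1 bacteria as the neat plates. Could that difference be harmless? It would be if a fifth of the dose still gave full depletion, or if the reporter had reached a plateau. We have no assurance of the first, and we have assumed that induction keeps tracking depletion.

GFP will therefore fall both because ATFS-1 is reduced and because the stress is milder, and our calculation credits all of that to ATFS-1. The percentage will most likely overestimate the true share. Incomplete atfs-1 knockdown pushes the other way, but we cannot count on the errors cancelling, and neither the empty-vector nor the spg-7 plates separate them.

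We should instead compare against mma-1 bacteria diluted 1:5 with bacteria expressing an irrelevant double-stranded RNA, and confirm equal mma-1 knockdown by qPCR.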